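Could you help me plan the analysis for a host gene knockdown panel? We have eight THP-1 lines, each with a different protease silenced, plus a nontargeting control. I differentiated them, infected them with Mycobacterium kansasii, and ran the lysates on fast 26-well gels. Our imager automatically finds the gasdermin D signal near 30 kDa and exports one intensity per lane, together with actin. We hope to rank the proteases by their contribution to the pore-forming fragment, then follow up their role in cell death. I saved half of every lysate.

Your numbers arise when the software sums all the antibody signal in a small stretch of each lane. In THP-1 cells carrying mycobacteria, that stretch can contain two gasdermin D fragments, which a fast run may merge. Only one matches the pore-forming fragment, and changing antibodies may still detect both. If they start out equal, a knockdown that removes only the matching fragment looks half effective, while one that removes only its neighbor looks just as good. Identifying the band therefore matters most to your ranking.

1. Prepare a standard from your differentiated nontargeting line, using a four-hour treatment with 100 ng/mL LPS and then 30 minutes with 20 µM nigericin.

2. Put it on every gel, alongside infected and time-matched uninfected samples of each line. Use 12% Bis-Tris gels and 20 µg protein per lane. Lengthen the run and shorten the exposure until a 1–2 kDa gap would be visible.

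3. Override the automatic boxes and select the band that migrates with the standard. It will probably be the upper one, but the evidence is sparse, so verify it. Where alignment is uncertain, combine standard and sample in a single well.

4. Calculate (selected band/actin, infected) divided by (selected band/actin, uninfected), and compare each line with the nontargeting control. If uninfected signals are at background, compare band/actin directly. Tabulate the other band as unassigned, since its protease and activity are unknown.

5. Should you want to relate either band to virulence, include M. smegmatis first. Nonpathogenic mycobacteria can also induce both.

6. For the death follow-up, measure dye uptake or LDH release after deleting or inhibiting gasdermin D. Verify that the lines take up similar numbers of bacteria, and that any inhibitor still prevents LPS plus nigericin killing after the full incubation time. Infected cells can cleave gasdermin D yet die without needing it, so your ranking describes cleavage only.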